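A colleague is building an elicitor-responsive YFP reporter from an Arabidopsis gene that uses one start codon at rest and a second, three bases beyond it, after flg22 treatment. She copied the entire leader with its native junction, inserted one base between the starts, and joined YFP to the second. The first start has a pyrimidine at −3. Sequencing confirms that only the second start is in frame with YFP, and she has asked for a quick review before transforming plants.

Expect resting fluorescence, because ribosomes that scan past the first start still reach YFP despite the frameshift. Make two further changes together. Give the first start a strong, adenine-rich Kozak context with a purine at −3, and add 15 spacer nucleotides, making 19 bases between the starts. Either change alone may still leak. Induction can survive both a stronger first start and the loss of native downstream sequence. The evidence comes from only one leader, so compare the rebuilt reporter with the current one under mock and flg22 treatment.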